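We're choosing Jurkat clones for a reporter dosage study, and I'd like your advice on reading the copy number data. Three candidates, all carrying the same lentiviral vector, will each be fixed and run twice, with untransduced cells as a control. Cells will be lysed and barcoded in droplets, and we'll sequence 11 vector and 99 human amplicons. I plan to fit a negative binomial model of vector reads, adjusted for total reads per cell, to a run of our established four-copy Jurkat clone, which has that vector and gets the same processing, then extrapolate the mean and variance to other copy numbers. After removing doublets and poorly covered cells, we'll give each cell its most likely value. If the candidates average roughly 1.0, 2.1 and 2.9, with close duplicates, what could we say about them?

Let's start with what we physically measure: vector template relative to human template in each droplet. With the same vector, parent line and processing, amplicon efficiencies should largely cancel against the reference. If a candidate had no vector, we'd see only stray reads, like the untransduced control, far below one copy's signal across 11 amplicons.

Could our single calibration run bias everything? It could, and duplicates wouldn't reveal that. But a scale error acts proportionally, so we'd need roughly 15 to 20% to push three copies to a rounding boundary. With an established, matched reference, that seems unlikely, and values near three successive integers argue against it. Imperfectly extrapolated variance would mainly swap some cells between neighbouring calls.

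Could something else give the same ratio? A clone that doubled its genome before transduction would carry twice the copies we infer. Nothing here suggests that, and ordinary Jurkat chromosome differences should shift a dispersed 99-amplicon baseline only slightly.

So we can read these as one-, two- and three-copy clones, suitable for the dosage series. We'd expect each histogram to peak at its integer, with 2.1 and 2.9 reflecting calling noise. We should then measure reporter output, since integration site also affects expression.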